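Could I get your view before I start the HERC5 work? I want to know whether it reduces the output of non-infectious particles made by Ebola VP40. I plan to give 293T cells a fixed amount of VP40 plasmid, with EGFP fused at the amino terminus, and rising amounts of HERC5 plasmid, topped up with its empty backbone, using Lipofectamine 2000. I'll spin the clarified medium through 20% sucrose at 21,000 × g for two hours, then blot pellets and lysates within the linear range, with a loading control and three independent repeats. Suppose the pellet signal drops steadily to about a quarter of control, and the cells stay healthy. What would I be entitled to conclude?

You could conclude that HERC5 reduces the output of EGFP-VP40 particles from 293T cells in a dose-dependent way, by about 75% at your top dose.

I did pause over the EGFP, since it is bulky and sits near the amino-terminal late domains that VP40 uses for budding. But amino-terminal fusions still bud, and every well gets the same construct, so any handicap is shared and wouldn't create a decline that tracks HERC5 dose. The same goes for incomplete recovery in the spin. The matching backbone keeps DNA and promoter load constant, the cells are healthy, and you are reading repeated blots in the linear range, so I'd trust the drop.

Your lysates will then tell you where it arises. If cellular VP40 holds steady while the pellet falls, that points to assembly or release. If both fall together, there is less VP40 available to bud. I'd plot the pellet signal and the pellet-to-lysate ratio for each dose. Either way, the answer to your question is that output goes down.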